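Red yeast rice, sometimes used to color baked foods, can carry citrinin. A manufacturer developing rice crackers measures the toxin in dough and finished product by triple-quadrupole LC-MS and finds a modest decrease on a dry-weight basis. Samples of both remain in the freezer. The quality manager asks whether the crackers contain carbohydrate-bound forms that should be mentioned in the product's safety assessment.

Ordinary extraction leaves starch-bound material behind, so digest the crackers first. Suspend 1 g in 4 mL acetate buffer (50 mM, pH 4.9) with 200 µL heat-stable α-amylase. Hold at 95 °C for 30 minutes, then incubate overnight at 55 °C with 1 mg amyloglucosidase. Precipitate with four volumes of acetonitrile, centrifuge and dilute with an equal volume of water. Treat the dough likewise.

Develop transitions from a reference made with real starch. Heat 100 mg soluble starch, dried with 200 µg citrinin, at 140 °C for 60 minutes, then digest it with α-amylase. The usual surrogate, methyl glucoside, is unsuitable because it can destroy citrinin without supplying detectable conjugates.

Select m/z 369 as the precursor. It represents protonated citrinin plus glucose, less water and CO₂, whereas the intact ester gives almost no signal. Check for the fragment at 207.

Measure free citrinin and decarboxycitrinin as well, expecting most of the toxin to survive baking. Conjugate estimates based on citrinin probably run low, and their toxicity is unknown. Evidence comes only from spiked materials, so verify performance with blank and spiked crackers.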